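Two receptors, ASCT1 and ASCT2, are listed as entrances for gene delivery vectors coated with the protein BaEV. Human cells with only the first admit hardly any. A dose worked out on ordinary cells mainly reflects the second, so an experiment sized from it yields far too few labelled cells.

Similarly, the oxidation sensor roGFP has a reference voltage that can shift when an enzyme is attached, possibly through strain. Using the original value biases absolute readings, although the error cancels in differences measured with one construct.

In each case, a number is applied beyond the class that produced it.

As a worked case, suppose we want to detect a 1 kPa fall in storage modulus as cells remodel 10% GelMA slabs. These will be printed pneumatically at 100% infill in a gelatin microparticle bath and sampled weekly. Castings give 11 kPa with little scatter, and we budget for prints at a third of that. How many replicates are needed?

Both inputs to this calculation are imported from another kind of sample, and will make ours seem to share its size and steadiness. Castings occupy the position of the ordinary cells and the unmodified sensor. Prints probably contain pores left by melted bath particles, so the baseline is too high, and we might miss real remodelling while waiting for an impossible drop. Unlike the sensor's offset, a proportional loss does not cancel on subtraction.

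Bath-printed GelMA can be over 16 times softer than cast, which modest corrections badly underestimate. Dividing by 15–20 gives roughly 0.6 kPa, with no whole kilopascal to lose. Prints also vary more than castings. Begin with about three independent print batches, measured after bath removal beside castings at 37 °C, 1% strain and 0.1 rad/s. Restate the effect as a fraction of the printed baseline, and calculate replicates from the scatter between those batches.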